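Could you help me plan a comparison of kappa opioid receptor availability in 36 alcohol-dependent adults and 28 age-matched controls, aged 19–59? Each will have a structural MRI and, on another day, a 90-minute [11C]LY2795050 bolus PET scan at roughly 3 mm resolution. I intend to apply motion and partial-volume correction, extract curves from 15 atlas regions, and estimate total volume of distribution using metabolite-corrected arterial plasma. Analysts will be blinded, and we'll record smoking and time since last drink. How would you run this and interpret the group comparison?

My first thought is that alcohol-related atrophy could mimic receptor loss, because thinner cortex loses more signal to neighbouring tissue and fluid. At 3 mm resolution with MRI-based partial-volume correction, I'd expect the residual bias to be small in larger regions. I'd check the segmentation and report corrected and uncorrected values, particularly for the amygdala and ventral striatum.

Next I wonder about what total volume of distribution (VT) includes. It contains nondisplaceable uptake, and this tracer has no true receptor-free reference region, so arterial input is the right choice. That input also accounts for altered tracer metabolism in drinkers. Plasma binding could still scale VT, so I'd measure free fraction, but at around 1% it is noisy enough that I'd use it only in a sensitivity analysis. I see no particular reason to expect a large group difference without significant liver disease.

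I also think about timing, since withdrawal could alter dynorphin release or receptor trafficking. That affects what availability means rather than invalidating it, and a consistent abstinence window should limit the variation.

So I'd run the study as planned, excluding opioid-active drugs such as naltrexone, screening liver function, verifying sobriety and keeping injected mass low and similar between groups. I'd sample arterial blood densely at first, measure parent fraction throughout, and estimate VT with a two-tissue model or multilinear analysis starting at about 30 minutes. I'd then fit a mixed model with group, region and their interaction, adjusting for age, sex and smoking, and examine time since last drink within the dependent group. These numbers give roughly 80% power for a difference of 0.7 standard deviations. I'd read lower VT, especially if strongest in receptor-rich regions, as lower kappa receptor availability, and higher VT as the reverse, without claiming to separate receptor number from occupancy, or cause from consequence of drinking.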